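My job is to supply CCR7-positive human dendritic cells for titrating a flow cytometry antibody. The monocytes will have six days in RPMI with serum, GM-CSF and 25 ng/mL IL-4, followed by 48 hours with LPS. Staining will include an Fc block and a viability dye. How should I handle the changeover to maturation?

Antibody sticking to Fc receptors is the familiar nuisance, but the block deals with that. I pause longer over moving from one stimulus to another, since leftovers from the first can blunt the second. With TNF-α alone, residual IL-4 lowers CCR7 even at 1 ng/mL, and I would wash thoroughly and continue with just GM-CSF and TNF-α.

That antagonism depends on the maturation stimulus, though. Mine is LPS, with which IL-4 has little or no effect on CCR7, and CCR7 is all I need from these cells. I'll add LPS directly to the existing cultures, collect them 48 hours later, and stain with my antibody dilutions.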